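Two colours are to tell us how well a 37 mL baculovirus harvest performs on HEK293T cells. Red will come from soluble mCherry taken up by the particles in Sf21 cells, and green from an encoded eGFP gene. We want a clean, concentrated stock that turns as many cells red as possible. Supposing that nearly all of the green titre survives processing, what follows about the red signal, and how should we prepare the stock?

Green fluorescence requires a genome to arrive and be expressed, and peaks at 24 hours. Red fluorescence depends on how much ready-made protein arrives, and peaks at 4–8 hours.

Below saturation, write protein delivery per volume as P = T × C, where T is the titre and C is the protein delivered per transducing unit. Across any handling step, the fraction of P retained equals the fraction of T retained multiplied by the fraction of C retained. Titration measures only the first factor, so preserved titre cannot establish preserved protein delivery.

Filtering this concentrate severely lowers P while barely lowering T. The loss therefore lies in C, perhaps because envelopes shear or because cargo-rich material stays on the membrane. Omitting that filtration avoids either cause.

Accordingly, clarify at 4,000 × g for 10 minutes, filter the dilute supernatant through 0.45 µm PVDF, and pellet at 80,000 × g for 90 minutes. Resuspend aseptically in 1 mL of ice-cold sterile PBS, pH 7.4. Use that millilitre unfiltered, and assess it by flow cytometry for red at 6 hours and green at 24.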